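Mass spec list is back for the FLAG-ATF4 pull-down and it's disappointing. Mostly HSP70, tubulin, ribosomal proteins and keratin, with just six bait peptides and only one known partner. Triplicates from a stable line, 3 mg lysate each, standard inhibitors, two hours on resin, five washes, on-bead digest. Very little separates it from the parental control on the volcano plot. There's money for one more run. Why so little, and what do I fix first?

Most likely you captured too little ATF4, leaving ordinary bead background to dominate. ATF4 is rapidly destroyed by the proteasome, which standard cocktails don't block, so fix bait abundance first.

Treat cells with 10 µM MG132 for four hours and keep it in the lysis buffer. For stress-dependent partners, or if your construct retains the upstream ORFs, induce with thapsigargin. Treat parental controls identically.

ATF4 may also be staying in the chromatin pellet. Extract with Benzonase and 300 mM salt, dilute to 150 mM, bind for one hour, wash three times and elute with FLAG peptide.

Before paying again, blot input, pellet, unbound and eluate, with and without MG132. Submit only when bait is strong and a known partner is enriched. If only partners are missing, try DSP crosslinking.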